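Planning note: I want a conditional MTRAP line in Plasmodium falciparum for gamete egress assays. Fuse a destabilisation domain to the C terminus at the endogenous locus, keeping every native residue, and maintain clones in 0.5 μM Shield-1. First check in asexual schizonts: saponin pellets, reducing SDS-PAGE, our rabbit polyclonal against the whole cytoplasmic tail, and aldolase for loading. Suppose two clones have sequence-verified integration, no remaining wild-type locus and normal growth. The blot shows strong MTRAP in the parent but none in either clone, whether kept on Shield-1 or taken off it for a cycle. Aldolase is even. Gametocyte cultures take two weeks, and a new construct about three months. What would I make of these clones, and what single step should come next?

Both clones have the intended integration and no wild-type locus, so any MTRAP they make should carry the domain. Two independent clones make a chance mutation unlikely. Normal growth says little, because MTRAP is dispensable in asexual stages, and its important job comes at gamete egress.

The fusion should enter the secretory pathway with its tail and domain facing the cytoplasm. There it could be degraded despite Shield-1, or the altered locus could produce too little message. Either would empty the lanes. However, 0.5 μM is a reasonable concentration, and incomplete rescue would often leave a faint band when the parental signal is strong.

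Next comes harvesting. A membrane protein should remain in the saponin pellet, as it does in the parent. Even aldolase argues against general sample loss, although it does not prove equal schizont maturity. Still, poor staging in every clone sample seems unlikely. On the gel, an extra 12 kDa should shift the band without preventing transfer.

Finally, the protein must be recognised, and your antibody targets precisely the region you altered. Keeping every residue sounds reassuring, but the last residue has lost its free carboxyl group to a peptide bond. A polyclonal serum against a short tail can be dominated by antibodies that need that free end. SDS can undo masking caused by folding, but it cannot restore a terminus. An abundant, properly regulated fusion could therefore be invisible both on and off Shield-1.

The blot thus cannot separate absent protein from undetected protein. Rebuilding would spend three months on that ambiguity, while an egress experiment would take two weeks and leave protein abundance unknown.

I would keep the clones as unvalidated conditional candidates and next blot the same on and off samples with an antibody against the FKBP destabilisation domain, including the parent and a known domain fusion as controls. A shifted band that weakens without Shield-1 would justify the gametocyte work. I lean only modestly towards failed recognition, but am quite sure these clones cannot yet be called nulls.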